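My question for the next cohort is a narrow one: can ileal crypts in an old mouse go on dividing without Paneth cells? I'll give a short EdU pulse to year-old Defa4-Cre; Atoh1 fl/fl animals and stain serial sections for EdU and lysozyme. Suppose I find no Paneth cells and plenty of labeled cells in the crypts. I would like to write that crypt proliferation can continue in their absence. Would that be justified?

I should think about what else these animals will lack. As this cross ages, it loses the remaining secretory lineages of the small intestine, while the colon keeps making its own. That causes trouble when someone finds a defect in an old mutant and blames Paneth cells, because any of the missing cell types might be responsible.

My sentence only says that something continues without Paneth cells. A crypt that has none and still incorporates EdU demonstrates that, whether or not goblet, tuft and enteroendocrine cells have gone too, and whatever made them go. I'm not assigning a change in proliferation rate to any cell type.

So the ordinary design will do. I'll pulse mutants and Cre-negative littermates together, collect matching pieces of ileum, and use the littermates to show that both stains work. I'll score well-oriented crypts, following each through the serial sections to confirm that it lacks Paneth cells. If those crypts are labeled, I'll write that proliferation can continue without Paneth cells.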